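**Choosing an auxin receptor for degron work in budding yeast**

In Saccharomyces cerevisiae, fusing Skp1 to rice TIR1 slows auxin-induced depletion of GFP carrying a C-terminal degron. The fusion is meant to make degradation more efficient, so it is tempting to pick it for speed, but with this reporter it is the slower system.

With plain TIR1, expect nuclear GFP to clear in about 20 minutes, against about two hours with the fusion. In the cytosol, near-complete depletion takes about two hours, against three. Plain TIR1's drawback is leak: without any auxin, it lowers the reporter's level by about 30%, whereas the fusion preserves it.

Why the fusion is slower and less leaky is unknown. That includes whether it simply yields less working receptor.

**Where this stops applying**

Leak and speed vary with the construct. With an N-terminal Cup1-AID* tag, GFP loses only about 5% to plain TIR1, which leaves little for the fusion to rescue, but allow up to six hours for near-complete depletion.

The fusion does not guarantee a normal starting state. Even with it, tagged native enzymes in production strains give altered phenotypes without auxin. Abundance can be more than a third below normal, though that figure rests on little evidence. Whether the tag itself or residual leak is responsible is unresolved.

The receptor ranking isn't established for native proteins, N-terminal tags or other receptor designs, and GFP timings are only a guide, so compare the receptors on your own target.

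**What to do**

A workable setup uses the minimal degron AID*, capped on its outer end with the small protein Cup1, and expresses the receptor from the medium-strength ACS2 promoter. Grow cells on glucose and add 1 mM of the auxin NAA in early log phase.

1. Put the same tagged target in strains with no receptor, plain TIR1 and Skp1-TIR1, and keep an untagged strain alongside.
2. Before adding auxin, compare abundance and phenotype. The difference between the untagged and receptor-free tagged strains shows the tag's own effect. Any further loss with a receptor is leak.
3. Add auxin to all strains, including the controls, and follow the target over time. Sample nuclear targets more closely at first, since nuclear GFP clears faster with either receptor.

If the tagged strain is already abnormal without a receptor, try another tag or terminus first. If plain TIR1 barely lowers the baseline, use it. If it leaks more than your experiment can tolerate, use the fusion, provided that it preserves your target and depletes it fast enough.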